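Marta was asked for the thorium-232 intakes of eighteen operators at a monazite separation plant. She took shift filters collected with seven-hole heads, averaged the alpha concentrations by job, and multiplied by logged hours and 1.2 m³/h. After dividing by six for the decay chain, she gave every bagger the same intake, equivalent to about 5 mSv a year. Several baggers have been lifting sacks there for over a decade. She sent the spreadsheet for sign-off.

The arithmetic is sound, but the baggers' true intakes could be three or four times higher, and nothing here would reveal it. That scale rests on limited evidence from one industry, so Marta should measure rather than multiply by it.

She should collect repeated 24-hour urine samples from the long-serving baggers and unexposed controls for ICP-MS, first confirming that the expected signal exceeds detection limits and dietary background. Intake in Bq/day is the background-corrected excretion divided by the ICRP model prediction for 1 Bq/day over each person's service, assuming Type S absorption, nose breathing and measured particle size. Several years at that rate gives roughly 0.2 mBq/day. Lung counts are worth adding where feasible, because they depend less on the assumed dissolution rate.

Her air figures also need work. Seven-hole heads can read twofold low or worse at 10 µm and above, so she should size the dust, use a validated sampler and correct filter self-absorption. Heavy lifting calls for 1.7 m³/h, and repeated personal samples will show whether baggers really are alike. If the methods still disagree over matching years, she should investigate and reassess those individuals.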